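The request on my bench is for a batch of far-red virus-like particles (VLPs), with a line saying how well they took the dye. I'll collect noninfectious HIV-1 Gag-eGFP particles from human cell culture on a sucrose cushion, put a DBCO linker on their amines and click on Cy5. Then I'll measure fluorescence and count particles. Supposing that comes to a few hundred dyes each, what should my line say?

It should say "averaged over all particles". Extracellular vesicles co-purify in these preparations and, although outnumbered, take most of the dye. Only about one VLP in twenty ends up detectably labelled.

So I need vesicles from mock-transfected cells too, labelled identically at my batch's vesicle concentration (total particles minus GFP-positive ones). If my batch's dye divided by its vesicle count approaches the dye per mock vesicle, vesicles alone can explain the signal. I'll book super-resolution imaging of GFP and Cy5, and describe as labelled only the fraction of VLPs showing both.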